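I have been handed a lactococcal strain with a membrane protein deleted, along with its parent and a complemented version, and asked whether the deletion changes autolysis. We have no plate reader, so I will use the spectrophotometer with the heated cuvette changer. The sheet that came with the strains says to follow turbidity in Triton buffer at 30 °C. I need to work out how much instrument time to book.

One session won't do. Triton permeabilizes membranes in a cuvette just as in a well, so it could hide this deletion's effect. Without it, cells at 30 °C may hardly clear. I'll book runs at both 30 and 37 °C, splitting washed cells into buffer with and without 0.05% Triton, from three independent cultures per strain. My priority is plain buffer at 37 °C, and I'll compare percentage turbidity loss within each condition. The evidence for this comes from one lineage, so I'll check that any gap returns on another day.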